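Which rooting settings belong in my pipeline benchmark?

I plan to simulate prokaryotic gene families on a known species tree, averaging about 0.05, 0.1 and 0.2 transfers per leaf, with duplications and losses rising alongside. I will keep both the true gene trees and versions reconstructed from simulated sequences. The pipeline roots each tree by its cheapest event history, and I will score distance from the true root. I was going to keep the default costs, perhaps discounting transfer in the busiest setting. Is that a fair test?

A quick run with those settings would understate how well parsimonious reconciliation can root, and the discount would make things worse. In simulated prokaryotic families, making transfer more expensive improves root accuracy, even when transfer is very frequent or the trees contain errors. Heavy transfer still pushes the roots toward the tips, so you also need a second method.

1. Remove the roots from both sets of gene trees, saving the true positions for scoring.

2. Reconcile with loss/duplication/transfer costs of 1/2/5 in every condition. Keep the default 1/2/3 only as a baseline. Five works, though it is not an established optimum.

3. Root the same trees by minimal ancestor deviation (MAD). For a candidate root, each pair of leaves i and j has a common ancestor a and a clock deviation of |2d(i,a)/d(i,j) − 1|, where d is distance along the branches. MAD chooses the root with the smallest root mean square deviation.

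4. Score average distance from the true root separately for each rate and each kind of tree. Record how many leaves fall on the smaller side of the root as well, which will expose tipward drift.

5. Read the results by condition. Around 0.05 transfers per leaf, expect tuned reconciliation to beat MAD even on error-rich trees. Around 0.1, expect it to win on true trees and lose on reconstructed ones. From about 0.2, expect it no longer to beat MAD. These are true simulated rates, so do not code them as cutoffs for inferred counts.

You may wonder why charging more for a common event should help. The reason is unknown. Cheap transfers might let incorrect roots fit too easily, or they might just produce more ties that get broken arbitrarily. Your settings do not depend on which explanation holds.

Ship the pipeline with 1/2/5 for families with few events and a reliable species tree, and with MAD for heavy transfer or for moderate transfer on reconstructed trees.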